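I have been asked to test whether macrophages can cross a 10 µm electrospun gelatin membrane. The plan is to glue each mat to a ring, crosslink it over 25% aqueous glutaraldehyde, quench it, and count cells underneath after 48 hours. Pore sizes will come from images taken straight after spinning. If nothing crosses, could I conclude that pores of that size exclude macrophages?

My images would precede a processing step, and a structure that softens during processing may no longer match its pictures. Here the vapor carries plenty of water, and the ring holds only the edge. The fibers could fuse, leaving me to blame the cells for failing to enter pores that had closed.

I will spin the gelatin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers and expose both together for 90 minutes in the hood. I would have expected collapsing PVP to flood the pores, but the gelatin keeps its shape, probably because the PVP takes up the moisture. I will clamp the stack dry and dissolve the backing before quenching. Since the evidence is thin, I will include a bare control, compare about 100 fiber diameters before and after, and measure pores on the finished membrane.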